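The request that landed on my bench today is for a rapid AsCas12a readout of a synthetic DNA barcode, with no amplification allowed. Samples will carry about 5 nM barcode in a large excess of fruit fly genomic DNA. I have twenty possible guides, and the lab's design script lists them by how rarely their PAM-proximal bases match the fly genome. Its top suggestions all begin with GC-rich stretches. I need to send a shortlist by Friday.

I suspect the script likes GC because fly DNA is AT-rich. But rarity is only part of the cost: at identical decoy frequencies, guides still differ severalfold in how much background slows them. I'll re-sort on each guide's eight-base seed next to the PAM, putting purine-rich ones (five or more) on top and breaking ties by low GC. Seeds dominated by pyrimidines, uracil above all, are likeliest to struggle, so I'll drop them. Counts can flag abundant repeats. This preference is untested in biased genomes, so measured half-times in fly DNA will settle my choice.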